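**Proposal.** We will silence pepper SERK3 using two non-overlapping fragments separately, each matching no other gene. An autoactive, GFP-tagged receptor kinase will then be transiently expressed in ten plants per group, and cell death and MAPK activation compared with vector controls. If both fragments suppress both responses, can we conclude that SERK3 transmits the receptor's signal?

**Review.** Off-target silencing is the customary objection, but agreement between two independent, specific fragments would answer it.

My concern is that eliminating a member of a complex is being treated as switching off one activity. The same parts often serve several ends, and the favoured explanation inherits the whole defect. A double mutation intended to stop the scaffold TKS5 binding lipids also severs a protein association, making lipids seem indispensable for its localisation.

SERK3 might similarly both relay the signal and help the receptor accumulate. You would then overrate the first role, with either fragment.

This needs checking in pepper, because BAK1/SERK3 knockdown reduces SOBIR1 protein in Nicotiana benthamiana, although kinase-dead SOBIR1 is more abundant than the active form. Please quantify receptor immunoprecipitated from equal total protein before collapse. Add unsilenced plants receiving a neutral control, wild-type co-receptor, or untagged dominant negatives equivalent to BAK1 D416N and C408Y. Equalise receptor levels through the inoculum, and rest your claim on whether the variants reduce both cell death and phosphorylation per unit of receptor.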